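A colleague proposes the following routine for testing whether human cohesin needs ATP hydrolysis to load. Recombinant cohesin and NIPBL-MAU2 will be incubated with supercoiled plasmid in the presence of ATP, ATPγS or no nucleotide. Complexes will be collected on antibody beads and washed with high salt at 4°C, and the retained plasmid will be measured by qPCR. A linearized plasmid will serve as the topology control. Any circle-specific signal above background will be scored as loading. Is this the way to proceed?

The reactions are suitable, but add a stability test before scoring the ATPγS sample. Fission yeast cohesin and its loader, when blocked with ADP·BeF₃, form a gripping intermediate that surrounds DNA without admitting it to the main SMC ring. That complex remains on closed DNA through cold high-salt washes. It is lost after 60 minutes at 32°C in high salt, whereas ATP-loaded cohesin stays. With human proteins and ATPγS, a similar intermediate is a risk to check, and you will need to confirm that the same treatment separates the states.

The linear control tells you whether DNA is enclosed at all. It is unlikely to identify completed loading, since the yeast intermediate also comes off linear DNA in high salt.

I recommend these changes.

1. Scale up the three closed-plasmid reactions, wash them cold, and split each into equal thirds.
2. Extract one third immediately for qPCR.
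3. Put another in high salt at 32°C for 60 minutes. A 500 mM NaCl wash buffer is a reasonable place to begin. Copy the yeast temperature and time before adjusting either.
4. Keep the last in the same buffer on ice for 60 minutes.
5. Measure bead-bound plasmid and compare it qualitatively with the immediate sample.

If ATP retention holds while ATPγS retention falls, the cold washes were counting a less stable state. If ATPγS retention also falls on ice, time in salt is enough to reveal it. Should both survive warming, the blocked product may be stable, or the conditions may be too mild for human cohesin. Should both fall, examine whether the treatment is too severe, material is leaving the beads or the ATP reaction loaded incompletely.

Run this as a pilot first, and make survival in warm salt beside the ATP control a requirement for any claim of stable loading without hydrolysis.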